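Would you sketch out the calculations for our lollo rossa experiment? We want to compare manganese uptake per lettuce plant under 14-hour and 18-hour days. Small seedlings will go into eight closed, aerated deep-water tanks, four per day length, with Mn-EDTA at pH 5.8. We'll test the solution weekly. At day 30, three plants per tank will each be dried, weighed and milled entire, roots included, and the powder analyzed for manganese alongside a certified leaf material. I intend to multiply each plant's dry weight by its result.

Your calculation is the right one, and you can use it as it stands.

Manganese figures go wrong in closed, aerated deep-water lettuce when uptake is inferred from what leaves the solution. About half the supply in that system is found in neither the liquid nor the crop, so the inferred uptake is roughly double what the plants contain. Your figure will come from milled whole plants. Manganese that ends up outside them never enters your arithmetic, wherever it goes. Milling everything together also represents young leaves, mature leaves and roots in their true proportions.

Here is the order of work.

1. On day 30, lift three plants from each tank, keeping the roots and outer leaves with their own plant. Label each by tank and day length.
2. Dry them at 80 °C until their weights stop falling, and record each weight in grams.
3. Mill each plant, mix its powder thoroughly, and submit a portion with the certified material, as you planned.
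4. Multiply dry weight by concentration. If the laboratory reports mg/kg, divide by 1,000 to get mg/g first. A plant weighing 8 g at 60 mg/kg, for instance, would hold 0.48 mg of manganese.
5. Take that content as the plant's uptake. Small seedlings bring in so little manganese that there is no starting amount worth subtracting.
6. Average the three plants within each tank. Plants sharing a solution aren't independent replicates, so you will have four values per day length.
7. Compare the two sets of tank means, and give the difference with its confidence interval. Show dry weight and concentration too, so that readers can tell larger plants from richer tissue.

The weekly solution results can go in your description of the growing conditions. Run the experiment as designed, and report milligrams of manganese per plant.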